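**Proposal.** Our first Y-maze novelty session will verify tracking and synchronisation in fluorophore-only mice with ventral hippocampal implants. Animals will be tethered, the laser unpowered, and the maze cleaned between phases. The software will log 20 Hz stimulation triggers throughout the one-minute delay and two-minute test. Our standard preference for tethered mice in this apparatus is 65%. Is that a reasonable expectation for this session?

**Review.** Scent marks would be most readers' first objection, but cleaning between phases addresses them.

The schedule resembles one in which a nominally harmless procedure wipes out the behaviour it is supposed to benchmark. Light during the delay and test can lower opsin-free mice to chance, probably by distraction, even when sample-phase light does no harm. Carrying over a 65% baseline would then be a mistake.

That loss requires light to be delivered, however, and this laser has no power. The triggers are only entries in a file, so the mice experience an ordinary tethered session. Expect about 65%, within normal sampling variation, and carry out the session as proposed.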